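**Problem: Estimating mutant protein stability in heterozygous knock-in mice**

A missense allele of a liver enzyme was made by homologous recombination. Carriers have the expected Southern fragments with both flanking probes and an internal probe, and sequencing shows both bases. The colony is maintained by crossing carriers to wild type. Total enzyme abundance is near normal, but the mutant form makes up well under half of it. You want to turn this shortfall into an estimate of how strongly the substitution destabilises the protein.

**Check first:** The calculation assumes one normal gene per mutant gene, which these data have not established. Targeting can duplicate a stretch longer than the probed fragments, leaving normal and mutant copies in tandem. Band sizes remain correct, and the other chromosome masks the extra normal copy. A perfectly stable mutant could then make up only about a third of the enzyme. The frequency of such alleles is not established, so check the line itself.

**Remedy:**

1. Quantify genomic DNA by qPCR or digital PCR, using an amplicon near the mutation that is shared by both versions. Divide the carrier's target/reference ratio by the wild-type ratio and multiply by two. A value of two supports replacement, whereas three indicates an extra copy. Do not substitute sequencing peak heights.

2. Alternatively, cross to a null that lacks the assayed region, or breed homozygotes. After clean replacement, these animals have no normal band.

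3. If replacement is supported, use equal gene dosage as your baseline. Compare the two transcripts and measure protein turnover before attributing the shortfall to degradation.

4. If either test is abnormal, suspend the estimate and sequence a homozygote's genome. Doubled depth with about half the reads mutant indicates this kind of duplication. Map it from depth boundaries and junction reads, and note any other genes it contains, including those within introns.

5. Locate the mutant copy by pulsed-field Southern blotting. Cut at a rare site found only in the engineered copy and compare the fragments with those predicted for each order.

6. Measure the allele's output in homozygous or knock-in/null liver by cDNA sequencing and targeted mass spectrometry with labelled normal and mutant peptides. Simply resetting the baseline to one third is unsafe, because the copies may be expressed unequally and similar transcript signals need not give similar protein amounts.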